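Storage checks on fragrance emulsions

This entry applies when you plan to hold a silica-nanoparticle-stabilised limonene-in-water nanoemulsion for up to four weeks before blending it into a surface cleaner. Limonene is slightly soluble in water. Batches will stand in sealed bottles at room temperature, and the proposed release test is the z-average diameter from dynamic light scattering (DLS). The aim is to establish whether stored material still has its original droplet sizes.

An unchanged z-average does not guarantee unchanged droplets. Nanoemulsions of n-dodecane stabilised by PGMA–PTFEMA particles can coarsen for a month, roughly doubling in polydispersity, while that average scarcely shifts. Silica and limonene might or might not act alike, but even a few micrograms per litre of oil solubility is reason to check.

1. Set aside replicate bottles, and measure them fresh by both DLS and analytical centrifugation. The replicates show how much variation to expect without ageing.
2. Repeat both measurements after four weeks under the intended conditions. The comparison needs to cover the holding time you want to approve.
3. Use identical centrifuge settings on both dates, so that differences reflect the sample. Start with 2 mm cells, 1.0% v/v droplets, and 200 profiles at 10 s intervals at each of 500, 1000, 2000 and 4000 rpm.
4. Give the software the density of limonene, about 0.84 g/cm³. This omits the denser silica layer, so use the output to compare dates and avoid quoting absolute sizes.
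5. Plot the fresh and stored volume-weighted distributions on the same axes. Give this step the most attention, because a displaced peak, a coarse tail or a new population exposes growth that the z-average can miss.
6. Record each distribution's standard deviation with its mean, since this puts a number on broadening. Log DLS polydispersity too, as a less refined measure of width.
7. If no analytical centrifuge is available, try polydispersity together with optical microscopy first. Use both, because the microscope picks up only droplets of about a micrometre or larger.

Where centrifugation and DLS agree, adopt DLS, with polydispersity, as the routine test for this recipe for up to four weeks. Where the width or coarse fraction outgrows replicate variation despite a level z-average, record the emulsion as changing and base its release on the full distribution.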